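Dear student,

Seeing no color response, you might decide that a seawater extract lacks positively charged surfactants. But negatively charged ones in the same extract can mask them, probably by pairing with them and excluding the test dye. A substance can thus vanish from a measurement without leaving the liquid.

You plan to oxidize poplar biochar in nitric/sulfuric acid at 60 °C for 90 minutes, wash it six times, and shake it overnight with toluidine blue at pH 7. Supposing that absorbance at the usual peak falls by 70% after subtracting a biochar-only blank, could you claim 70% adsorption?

Your target may also have company that your standards lack, and such company can lessen its signal. Here the dye itself is the hidden substance, and dissolved char supplies the masking partner. Since you count missing signal as adsorption, 70% would probably be too generous if they interact.

Biochar treated this severely can release brown material even after many washes. It apparently binds dissolved dye and shifts the band some 35 nm to longer wavelengths, an effect that blank subtraction leaves intact. Please hold back the percentage until full, corrected spectra match your dye-only control in peak position and shape. If they don't, report adsorption as unquantified. Don't simply read the new peak, because bound and free dye may absorb differently.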